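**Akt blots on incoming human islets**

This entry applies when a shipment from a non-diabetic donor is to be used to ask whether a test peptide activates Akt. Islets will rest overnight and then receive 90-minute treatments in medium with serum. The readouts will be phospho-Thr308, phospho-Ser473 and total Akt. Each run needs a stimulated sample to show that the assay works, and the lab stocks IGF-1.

1. Treat separate aliquots with vehicle, IGF-1, the insulin sensitizer MSDC-0160 and both agents. IGF-1 alone can leave both sites near baseline here, whereas the combination raises them, for reasons unknown.
2. Divide phospho-Akt by total Akt and compare within each donor, so that loading and donor differences don't mislead you.
3. Repeat across several donors, because results differ between labs and need checking here.
4. Choose the control that demonstrably responds. Use IGF-1 alone if it works reproducibly, and use the combination if only that raises phospho-Akt.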